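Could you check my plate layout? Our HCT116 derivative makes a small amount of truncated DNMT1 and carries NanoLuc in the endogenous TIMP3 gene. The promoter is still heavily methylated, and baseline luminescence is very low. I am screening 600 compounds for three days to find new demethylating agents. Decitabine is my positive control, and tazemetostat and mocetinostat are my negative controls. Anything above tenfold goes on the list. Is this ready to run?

Luminescence arises whenever silencing fails, even with methylation retained. Your scarce, truncated DNMT1 probably recruits histone-modifying repressors poorly, so both intended negative controls could induce tenfold or more without demethylating anything.

Use vehicle as the negative control. Because the evidence comes from one allele in one background, first titrate around 1 µM tazemetostat and 300 nM mocetinostat for 72 hours alongside parental reporter cells, which should respond much less. Divide by each line's own vehicle signal. Then bisulfite-sequence the promoter for every hit, and call it demethylating only if methylation falls.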